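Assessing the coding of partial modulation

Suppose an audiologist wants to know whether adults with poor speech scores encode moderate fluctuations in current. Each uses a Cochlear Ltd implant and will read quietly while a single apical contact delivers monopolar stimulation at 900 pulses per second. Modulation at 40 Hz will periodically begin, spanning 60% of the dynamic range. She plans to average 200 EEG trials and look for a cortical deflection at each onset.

The 60% depth is the telling detail. In adults stimulated this way, it lies in a range where 200 trials reveal the onset deflection, or change response, in only a minority. Most nevertheless produce a steady-state response, an oscillation locked to the modulation. Judging by the deflection alone would make many patients seem to lack encoding that they possess.

The same trials should therefore be tested twice, after removing pulse artifact and the 5% of trials with the widest peak-to-peak range. Apply Hotelling's T², at a significance level of 0.05, first to the post-onset waveform low-pass filtered at 14 Hz, and then to the complex 40-Hz Fourier coefficients obtained without that filter. Record between Cz and the mastoid opposite the implant.

Residual artifact can pass the second test, so each patient needs a latency measurement. Collect 300 epochs of 1.024 seconds at full depth for each of 34, 37, 40 and 43 Hz. Fit unwrapped phase lag in degrees against frequency. Latency in seconds equals slope/360, and a value near zero indicates artifact.

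Accept a significant oscillation with a latency of 30–50 ms as showing encoding, though not perception. Refer patients with no valid response of either kind for behavioral testing.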